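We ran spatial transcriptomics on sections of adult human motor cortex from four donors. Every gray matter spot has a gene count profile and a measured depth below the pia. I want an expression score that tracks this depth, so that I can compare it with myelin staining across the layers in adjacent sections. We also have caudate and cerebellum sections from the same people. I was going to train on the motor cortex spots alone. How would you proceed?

Train on those spots, as you intended. Other structures help when the gradients you seek may be cortical stretches of axes running through the entire brain. Your coordinate is depth within the cortical sheet, on which caudate and cerebellar spots have no position.

Normalize the counts, express depth as a fraction of local thickness, and predict it from expression by partial least squares. Choose the component count by leaving out one donor at a time. Then compare the held-out scores with staining, checking whether they explain anything beyond measured depth.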